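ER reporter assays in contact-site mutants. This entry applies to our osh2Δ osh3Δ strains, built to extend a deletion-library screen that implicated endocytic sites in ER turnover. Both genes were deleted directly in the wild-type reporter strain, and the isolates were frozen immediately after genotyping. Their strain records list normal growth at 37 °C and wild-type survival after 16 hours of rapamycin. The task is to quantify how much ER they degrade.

1. Use the standard overnight endpoint. It becomes unsafe when a library mutant's health comes from a suppressor and fresh knockouts die in the drug, as is expected for end3Δ. That calls for acute depletion and an early readout. These isolates were newly constructed and survive the full treatment, so neither is needed.

2. Streak the mutants and parent from frozen stocks and grow them to log phase, because nutrient exhaustion induces autophagy by itself.

3. Save untreated samples to establish background cleavage, then add 200 ng/mL rapamycin for 16 hours. ER degradation is slow and needs this time to produce a strong signal.

4. Blot for GFP and divide the free band by the sum of the free and fused bands. This ratio allows for differences in loading. Express it relative to wild type on the same blot so that runs can be compared.

5. Assay Pho8Δ60 activity in matching strains, since reduced ER cleavage indicates a selective defect only when bulk autophagy remains intact.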